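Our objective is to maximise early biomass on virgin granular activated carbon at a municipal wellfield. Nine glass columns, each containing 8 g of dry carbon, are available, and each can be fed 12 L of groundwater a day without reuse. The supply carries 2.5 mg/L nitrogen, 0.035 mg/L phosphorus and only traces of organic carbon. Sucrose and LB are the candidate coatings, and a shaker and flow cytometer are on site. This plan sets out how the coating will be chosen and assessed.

The customary approach is to screen coatings in flasks and scale up the winner, but flasks impose a mineral shortage that columns may never experience. They favour LB for the nitrogen and phosphorus it contains.

Our choice will instead rest on cumulative delivery, calculated as concentration × flow × duration ÷ dry mass. Through day eight, this equals 30 mg nitrogen and 0.42 mg phosphorus per gram. Estimated demand for 24 mg sucrose is 1.2 mg and 0.26 mg. We therefore predict that sucrose, which remains adsorbed while minerals arrive, will give a few times more biofilm than LB. Support comes from a single groundwater, so the prediction will be tested under flow.

Three columns each will receive sucrose-loaded, LB-loaded or unloaded carbon. Loading will target 10 mg substrate carbon per dry gram over 24 hours, confirmed by dissolved organic carbon removal, before rinsing and packing.

The main comparison will be cells per dry gram on day eight, using one fixed sonication procedure. Later samples will track the expected decline towards unloaded levels by roughly two months.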